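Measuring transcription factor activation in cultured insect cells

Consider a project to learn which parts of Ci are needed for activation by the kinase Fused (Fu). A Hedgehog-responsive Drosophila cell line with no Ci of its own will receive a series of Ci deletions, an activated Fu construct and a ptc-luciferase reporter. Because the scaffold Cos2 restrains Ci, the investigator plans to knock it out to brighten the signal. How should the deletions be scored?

Scoring requires cells that retain the scaffold as well as cells that lack it. In wing disc clones without Cos2, overexpressed membrane-tethered Fu can stimulate wild-type Ci but leave variants missing Fu sites unchanged or less active. Even a hyperactive deletion that responds strongly with Cos2 can lose activity. Cos2 may help Fu act on an incomplete set of sites, though that is unproven. In cultured cells, or with another form or dose of Fu, the effect is a possibility to check.

Begin by mapping the deletions against S218, S286/T294, S1230 and S1382. A deletion can remove both inhibition and activating sites, so confirm attributions with point mutants.

For wild type and every deletion, divide normalized luciferase with Fu by normalized luciferase without it. Calculate this separately in knockout and parental cells. Then test normal signalling by giving parental cells Hedgehog with and without Fu kinase activity. In the fly, the corresponding test compares anterior-posterior borders in normal and fu^(mH63) discs.

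Accept knockout scores when both proteins rise. When only wild type rises, score the deletion from the tests that retain Cos2.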